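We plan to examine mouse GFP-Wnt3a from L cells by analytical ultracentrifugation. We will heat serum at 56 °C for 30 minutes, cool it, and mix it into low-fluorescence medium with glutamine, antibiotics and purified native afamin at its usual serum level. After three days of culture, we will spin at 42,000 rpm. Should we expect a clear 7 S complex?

Heating a biological supplement raises the question of whether something fragile has been lost. Mosquito meals made with heated plasma, for example, fail to provoke a resident bacterium's normal response to blood. Serum heated at 56 °C likewise forms less Wnt3a–afamin complex, probably because the carrier is damaged, leaving mostly large assemblies. But that outcome requires a shortage of working carrier during culture. Your afamin goes in after cooling, and purified afamin restores the complex.

Go ahead with your recipe, and expect a clear peak near 7 S. Judge its abundance by area, because a tall peak need not contain most of the protein. Even with intact afamin, roughly half the signal is typically high-molecular-weight Wnt3a, which appears to remain active and dissociable by Wnt-binding proteins.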